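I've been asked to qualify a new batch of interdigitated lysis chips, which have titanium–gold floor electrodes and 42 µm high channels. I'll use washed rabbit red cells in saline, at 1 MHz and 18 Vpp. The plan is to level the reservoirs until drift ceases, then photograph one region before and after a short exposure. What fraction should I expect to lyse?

Removing the drift gives good photographs, but also lets the thing I'm testing rearrange the sample. If a patchy stress repels whatever it acts on, everything ends up in the mildest patches, and I underestimate its strength.

For me, that means negative dielectrophoresis sweeping cells off the electrode edges and leaving them on the weak-field centres. I expect few to lyse, perhaps none, even if 18 Vpp would destroy them all in flow. I could fail the whole batch wrongly.

I'll qualify the chips while pumping instead, beginning at 1–2 mm/s and my highest voltage. After several transit times I'll compare the two ends, requiring cells at the inlet, none at the outlet, and no build-up between. I'll drop 1 V at a time until survivors pass, keeping runs short and well below 50 °C. Repeating this at several speeds will give each chip a curve of minimum voltage against speed.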